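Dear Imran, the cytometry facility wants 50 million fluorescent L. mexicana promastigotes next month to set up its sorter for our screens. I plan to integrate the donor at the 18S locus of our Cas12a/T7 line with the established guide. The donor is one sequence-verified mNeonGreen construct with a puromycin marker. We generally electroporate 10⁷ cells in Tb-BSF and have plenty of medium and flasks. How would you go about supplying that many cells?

The natural first move is to transfect once in Tb-BSF and expand the survivors, and you should do exactly that. Dense cuvettes with the Lonza Basic Parasite kit, roughly twenty times more efficient, matter when a pooled library requires millions of independent integration events. Your cells will all carry one construct, so they can descend from a modest number of founders. Your routine pulse should provide several thousand. Add puromycin after six hours, maintain Cas12a selection, confirm fluorescence, and grow 10 mL to 5×10⁶/mL for the facility.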